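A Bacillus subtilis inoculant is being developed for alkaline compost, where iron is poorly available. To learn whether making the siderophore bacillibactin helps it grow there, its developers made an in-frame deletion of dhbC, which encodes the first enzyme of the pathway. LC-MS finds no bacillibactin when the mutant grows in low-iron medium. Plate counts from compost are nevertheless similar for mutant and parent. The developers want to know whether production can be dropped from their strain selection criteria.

The right comparison follows from how the product arises. DhbC and other early enzymes make 2,3-dihydroxybenzoate, or DHB. Later enzymes, including DhbF, assemble it into bacillibactin. DHB is also released by other bacteria and can enter cells.

Let I be the internal supply of DHB, E the supply taken up from outside, and C the capacity of the later enzymes, all in the same units. As a rough model, production is the smaller of C and I + E.

Deleting dhbC sets I to zero. In pure culture E is also zero, so the LC-MS trace is blank. In compost E is unknown, and production may be enough for normal growth. Equal counts are thus expected both when production is unnecessary and when it continues on borrowed DHB. Replication cannot separate these cases. Removing an activator has the same weakness, since it may abolish I while leaving some C. Only setting C to zero stops production for every value of E. The procedure follows from this.

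1. Delete dhbF in frame in the same parent.
2. Compare the parent and both mutants in the actual compost.
3. Grow all three in low-iron medium with and without a noninhibitory dose of DHB, including solvent and DHB-only controls. Measure bacillibactin as well as growth, because DHB itself binds iron.
4. Infer probable use of outside precursor if only the dhbF mutant suffers in compost and only that strain fails to make product when fed. If both mutants suffer, internal synthesis is likely. If neither does, production is probably dispensable in that compost.
5. Complement dhbF, compare initial establishment, and assay compost for DHB and bacillibactin. Any donor used in a cross-feeding test must be unable to make bacillibactin.

The model shows that bypass is possible, but only these tests can show whether it occurs here. Until then, the developers have shown only that dhbC is dispensable and should keep the criterion.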